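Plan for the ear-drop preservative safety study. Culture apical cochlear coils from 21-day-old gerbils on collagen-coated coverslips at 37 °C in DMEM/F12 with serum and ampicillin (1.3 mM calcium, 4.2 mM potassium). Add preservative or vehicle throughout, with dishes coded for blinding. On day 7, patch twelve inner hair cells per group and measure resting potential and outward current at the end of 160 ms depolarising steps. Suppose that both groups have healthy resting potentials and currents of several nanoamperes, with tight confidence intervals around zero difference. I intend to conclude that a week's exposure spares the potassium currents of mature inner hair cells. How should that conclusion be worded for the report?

A zero difference supports the intended claim only if the mature currents were still present in controls and the measurement could reveal their loss. Poor precision is excluded by the tight intervals, and observer bias by the coding. General deterioration of both groups is unlikely given healthy resting potentials and large currents. Ampicillin lacks the hair cell toxicity of aminoglycosides, and the stated calcium and potassium concentrations are reasonable for the basolateral membrane.

The identity of the current is less secure. At 21 days, gerbil inner hair cells have a mature complement that includes a fast BK current and a KCNQ current active near rest, alongside slower delayed rectifiers. The recordings, however, follow a week without normal innervation, endolymph or sound-driven activity. Under those conditions, cells could lose mature channels while remaining viable. If BK declined in both groups, the preservative would have had little of it left to damage, and the groups would still agree.

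The stated observations do not exclude this. Delayed rectifiers alone can supply several nanoamperes at the end of a 160 ms step, and even immature cells can hold healthy resting potentials. The late measurement sums the components, whereas BK is recognised by its activation within about a millisecond. Vehicle controls share the same culture history, so they cannot show that maturity was retained. The null result therefore holds for the sustained current in these cultured cells, while the age of the donors cannot extend it to the full mature complement.

The report should read: "In inner hair cells cultured from 21-day-old gerbils, seven days of preservative exposure did not detectably alter resting potential or outward current at 160 ms relative to vehicle. Retention of mature currents, particularly fast BK current, was not verified, so their sparing is not established." Confidence in this narrower statement is high. Loss of mature properties in culture is a substantial but unproven risk.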